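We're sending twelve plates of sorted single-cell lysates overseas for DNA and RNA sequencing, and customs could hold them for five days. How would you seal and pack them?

Ship on enough dry ice for ten days, using a courier that replenishes it during customs holds.

1. Seal with foil rated for −80°C, ideally heat sealed, or roll adhesive foil firmly around every well. Spin and freeze. Don't thaw already frozen plates to reseal them.
2. Bag plates individually, separate them with cardboard to prevent punctures, and secure them in a rigid box inside leakproof packaging with absorbent.
3. Surround this with 20 to 25 kg of dry ice in a thick, vented shipper, adding a temperature logger.
4. Label it UN1845, Class 9, with the dry ice weight. Have the recipient confirm sample classification, permits and customs paperwork beforehand.

Send two shipments on separate Mondays, splitting experimental groups across both, and release the second only once the first arrives frozen.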